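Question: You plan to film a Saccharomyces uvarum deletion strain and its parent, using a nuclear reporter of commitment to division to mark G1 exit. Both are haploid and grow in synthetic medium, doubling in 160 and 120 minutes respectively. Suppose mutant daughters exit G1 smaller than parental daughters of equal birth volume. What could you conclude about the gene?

Model answer: Altered bud emergence is no concern, because the reporter marks commitment itself. The difficulty is that a final size reflects both pace and time elapsed, so whichever group is slower will look as though it stopped early. Perception tests can mislead similarly: one judgement about flashed items can beat another, probably just because the hardest items to see share an answer.

Here the mutant grows at three-quarters of the parental rate. With identical timing, its log volume gain would be a quarter lower, and we might wrongly call the gene a G1/S inhibitor.

In S. cerevisiae doubling in 86–124 minutes, size-matched daughters do keep nearly constant G1 times while their gain varies. This species and the slower rate need testing, so check whether parental curves of duration against birth size coincide on carbon sources giving 120–160 minute doublings. If so, compare median G1 minutes within birth-size bins, using at least 100 daughters per strain. Only a shortened G1 would suggest an inhibitor.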